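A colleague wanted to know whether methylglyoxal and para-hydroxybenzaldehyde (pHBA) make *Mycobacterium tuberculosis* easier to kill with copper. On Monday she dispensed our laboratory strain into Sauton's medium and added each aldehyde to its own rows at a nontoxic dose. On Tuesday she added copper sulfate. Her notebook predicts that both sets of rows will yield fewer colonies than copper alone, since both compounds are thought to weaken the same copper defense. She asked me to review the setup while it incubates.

Giving every aldehyde a head start is the usual approach, but it overlooks that timing can reverse the effect. Her pHBA rows are set up correctly: pHBA sensitizes when given 24 hours early, although it appears protective when given with copper. Methylglyoxal behaves the other way around. It sensitizes when added with copper and protects when added beforehand, so she should expect more survivors in those rows than with copper alone. Both appear to impair the copper-binding protein MymT, but that does not justify one schedule.

I recommend repeating the experiment this way:

1. On day −1, dilute washed, declumped cells to an OD580 of 0.08 in Sauton's medium, at about 200 µL per well.
2. Give the pHBA wells 1.2 mM pHBA, and leave the methylglyoxal wells alone.
3. On day 0, add a CuSO4 series around 30 µM, since the partially lethal dose drifts between runs. **Add freshly diluted methylglyoxal at this same moment**, at her nontoxic dose.
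4. Give each schedule untreated, copper-only and aldehyde-only controls that spend equally long in the medium.
5. After 10 days at 37°C, plate from undiluted through about 10⁻⁶.
6. For each schedule and copper dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). Negative values mean sensitization, and positive values mean protection.
7. Confirm that aldehyde alone leaves counts unchanged, copper alone leaves countable survivors, and the sign repeats independently. Treat counts below detection as bounds, and report each result with its schedule.

Her current plate is worth finishing. The protective effects are thinly documented and their size is unknown, so including both schedules side by side in the repeat would let her check them. She should not call either compound inactive until she has tried both.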